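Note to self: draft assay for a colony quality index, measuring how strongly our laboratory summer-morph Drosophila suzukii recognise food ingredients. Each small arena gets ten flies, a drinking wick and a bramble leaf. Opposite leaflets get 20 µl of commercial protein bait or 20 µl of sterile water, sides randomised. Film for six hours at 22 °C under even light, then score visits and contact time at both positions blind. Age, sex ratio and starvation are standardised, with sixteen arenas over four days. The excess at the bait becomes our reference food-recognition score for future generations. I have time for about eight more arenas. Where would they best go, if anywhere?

Suppose the films show flies spending far longer at the bait. I would want to call that food recognition, so what else could produce it? Thirst is unlikely with a wick available and water on the other leaflet. Randomised sides and even light deal with position, and blind scoring limits my own expectations. Flies might follow one another, but that mostly amplifies a preference and adds noise between arenas.

The drops themselves bother me more. Commercial protein bait is usually dark and viscous, and it leaves a tacky deposit, whereas 20 µl of water is clear and may largely evaporate within six hours. Flies that approach a dark spot, investigate a residue or are slowed by it would give me extra visits and longer contact without recognising any ingredient. A future generation could then lose sensitivity to food and still score well.

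If I saw no excess, I might suspect unmotivated flies or a weak bait. Standardised starvation makes the first less likely, and the films would reveal inactivity. Either way, I would know I had no usable reference. The positive result is the more dangerous one because I would accept it, and eight more arenas of bait against water would only make an ambiguous number more precise.

What separates the explanations is a drop that looks and feels like bait but contains no food. Water thickened with methylcellulose and tinted with an odourless dye should come reasonably close in colour, viscosity and persistence. Running that against water would estimate how much excess the physical deposit earns by itself, although eight arenas could miss a small contribution.

I'll put all eight into mimic against water, two per day alongside the existing sixteen. If the mimic draws little excess and the bait clearly outperforms it, I'll keep the original score. If it reproduces a substantial share of the bait's advantage, I'll replace water with the mimic and establish the reference on that comparison.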